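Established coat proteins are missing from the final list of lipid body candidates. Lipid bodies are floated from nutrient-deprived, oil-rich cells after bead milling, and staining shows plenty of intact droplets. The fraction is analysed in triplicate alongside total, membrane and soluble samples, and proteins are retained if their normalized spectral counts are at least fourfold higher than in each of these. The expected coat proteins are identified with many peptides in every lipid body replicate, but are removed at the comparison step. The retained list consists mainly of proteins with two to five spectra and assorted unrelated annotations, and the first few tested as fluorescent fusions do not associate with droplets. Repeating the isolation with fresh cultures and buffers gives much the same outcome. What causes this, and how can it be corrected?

Most likely the filter is rejecting real coat proteins because they are also abundant in your reference samples. In oil-rich cells, coat proteins can make up a substantial share of the total lysate, and bead milling may shear droplets, leaving coat fragments in the membrane and soluble fractions. Intact droplets in the float don't exclude this. Spectral counts also saturate for abundant proteins, compressing their ratios, and failing just one comparison removes them. Meanwhile, a contaminant with three spectra in the float and none elsewhere passes easily. Fresh preps would reproduce both effects.

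To check, tabulate the raw counts and all three ratios for each known coat protein, and see which comparison fails. Failure against total alone suggests that droplets already contribute much of the lysate protein. Failure against membrane points to sheared coats or a real ER pool, and failure against soluble suggests stripped protein or tiny droplets that didn't float. Even ratios near one throughout can come from a usable prep, provided droplets are intact and the coat proteins are abundant in the float. Don't set a new cutoff from their ratios, as it could admit almost everything.

Reanalyse the existing data first, letting high abundance qualify a protein by itself. Require at least two peptides and detection in all three lipid body replicates. Divide each spectral count by protein length, then by the sample's sum of those values, and average the replicates. Set aside obvious contaminants and rank by abundance in the float, starting with roughly the top 10%. Among similarly abundant proteins, prefer those enriched against all controls, adding a pseudocount to handle zeros. MS1 intensities from the raw files can sharpen those ratios. Don't promote scarce proteins for starvation induction alone or require a hydrophobic anchor, which coat proteins often lack.

Choose the next fusions from the top, including a few abundant, unenriched proteins. The ranking is only a guide, so check each against a neutral lipid stain and expect only a minority to localize.

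If other organelles' proteins swamp the ranking or the top candidates also fail, break the cells more gently, using shorter milling or nitrogen cavitation, and refloat two or three times, including a wash with 150 to 500 mM salt. Quantify successive floats, since true residents tend to hold steady or rise while contaminants fall. Lysate from nutrient-replete cells with few droplets is a useful extra reference, although it also picks out general starvation proteins. Enrichment may deserve more weight in these cleaner preps.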